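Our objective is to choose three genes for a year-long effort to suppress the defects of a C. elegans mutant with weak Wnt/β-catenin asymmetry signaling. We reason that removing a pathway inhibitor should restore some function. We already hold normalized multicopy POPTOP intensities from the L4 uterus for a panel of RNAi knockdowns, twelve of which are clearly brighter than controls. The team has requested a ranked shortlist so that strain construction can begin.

The shortlist depends on establishing which genes really oppose signaling. Ranking by brightness could select knockdowns that worsen the mutant, because uterine POPTOP can increase with nuclear POP-1. Even loss of the activator LIT-1 raises it two- to threefold. Evidence across labs is inconsistent, so we will check this response using temperature-sensitive lit-1 animals shifted one day before imaging.

Before ranking, all twelve candidates will undergo three measurements:

1. We will compare uterine nuclear GFP::POP-1 with matched controls.
2. We will count seam cells after maternal RNAi, weakened for essential genes, against the normal 16 per side.
3. We will calculate posterior/anterior nuclear GFP::POP-1 in seam sisters, treating a shift from about 0.75 toward 1 as lost asymmetry.

Knockdowns that produce excess nuclear POP-1 and fewer seam cells will be excluded, since those genes may promote signaling. Those producing extra seam cells without POP-1 accumulation will receive priority, provisionally, because seam fate reflects the gonad only indirectly. The rest will stay unranked. If fewer than three qualify, we will build fewer strains.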